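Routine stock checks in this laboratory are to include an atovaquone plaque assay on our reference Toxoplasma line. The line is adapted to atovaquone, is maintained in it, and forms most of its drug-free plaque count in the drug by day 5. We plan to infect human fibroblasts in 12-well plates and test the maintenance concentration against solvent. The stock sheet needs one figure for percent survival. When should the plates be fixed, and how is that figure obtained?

Use the ordinary endpoint of 5–7 days. Longer incubation is needed when treated wells are still empty at that stage, as happens with an RH-derived TgMSH1 mutant and its parent, whose different survival shows at about day 12. This reference line already makes plaques promptly in drug, so its survivors are there to be counted.

1. Add 500 parasites to each well of confluent fibroblasts, which is one workable inoculum. Use the same suspension throughout so that counts are comparable.
2. Wait 4–5 hours, so that the parasites can invade before treatment begins.
3. Replace the medium with atovaquone at the maintenance concentration or with matched solvent. The solvent wells show how many plaques the inoculum can produce.
4. Fix both sets with 100% methanol on days 5–7, because further growth risks merging the plaques.
5. Stain with crystal violet, which makes plaques visible as clearings, and count them.
6. Calculate 100 × plaques in drug / plaques in solvent, and enter that value on the stock sheet without extending the assay.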